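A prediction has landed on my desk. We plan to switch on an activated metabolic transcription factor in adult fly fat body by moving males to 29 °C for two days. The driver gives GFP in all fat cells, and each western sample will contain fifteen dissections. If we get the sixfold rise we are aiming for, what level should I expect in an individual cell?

I am being asked to turn a total into a statement about its members. That works when they behave alike, but bystanders make a large, local change seem smaller and universal. I remember this from chromatin genetics, where a binding motif important to one cell type can vanish from an analysis that includes every accessible region in the tissue.

My bystanders would be fat cells that stay at baseline. Were they three quarters of the tissue, the others would average twenty-onefold, and my answer of sixfold would describe neither group.

I can't predict the split from the reporter, because a protein can accumulate in few cells even where GFP appears in all. I will ask for immunostaining of the factor after the same temperature shift, with uninduced controls and every nucleus counterstained. A shift of the whole population would justify sixfold. Otherwise, I will count the fraction f above the control threshold and quote 1 + 5/f for responders, checking it against their imaged intensities.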